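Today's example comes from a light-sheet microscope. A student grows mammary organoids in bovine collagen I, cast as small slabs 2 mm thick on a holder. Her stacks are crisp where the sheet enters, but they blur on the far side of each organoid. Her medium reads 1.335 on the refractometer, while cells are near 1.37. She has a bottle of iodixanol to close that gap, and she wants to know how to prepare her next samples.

Most of you would stir the iodixanol into the cold, neutralized collagen and put it in the incubator. You should expect to come back to a puddle. Collagen sets by assembling into fibrils, and iodixanol inhibits that assembly. As little as 3% can prevent gelling, and she needs about 22% w/v. The protein is unharmed, and it can gel again once the iodixanol is dialyzed away.

So change the order. She should cast the organoids in collagen with no iodixanol at all, then wait 30–60 minutes at 37°C, until the slab is cloudy and holds when tilted. Only then does it go into isotonic medium with 22% iodixanol. She changes that bath two or three times, allows roughly four hours for 2 mm, and fills the microscope chamber with the same solution.

Will finished fibrils tolerate the soak? That has not been established, so she first makes three slabs without cells: one untreated, one soaked after setting and one premixed. She tilts them, because clarity tells her little after index matching. The soaked slab must last a whole session before she moves on to checking organoid health.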